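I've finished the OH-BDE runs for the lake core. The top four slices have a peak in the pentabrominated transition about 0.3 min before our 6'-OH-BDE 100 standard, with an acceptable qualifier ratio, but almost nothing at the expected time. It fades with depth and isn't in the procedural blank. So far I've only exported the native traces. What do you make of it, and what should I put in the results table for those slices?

It could well be your 6'-OH-BDE 100, which converts to a slightly earlier-eluting, unidentified OH-pentaBDE, particularly during accelerated solvent extraction. Neither the clean blank nor the depth trend excludes that, since a conversion product would follow its parent.

Export the labeled traces for the slices, blank and bracketing standards, and overlay them on the natives. Assuming you added labeled 6'-OH-BDE 100 before extraction, there are three useful outcomes:

1. If the label has an extra peak coeluting with your early one, conversion is likely. Sum parent and product areas in each channel, in standards and blanks too, and quantify from that ratio. The two forms may respond differently, so check accuracy with native matrix spikes. A larger product share in the native channel suggests unequal conversion or a coeluting isomer.
2. If the label is a single peak at the usual time with normal recovery, you probably have a different isomer in the sediment. Identify it by co-injecting authentic standards, ideally on a second column chemistry, because isomers can share qualifier ratios.
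3. If the whole labeled peak has moved with the native, suspect a matrix retention shift, especially if the other labels moved too. Dilute fivefold and, separately, spike fresh standard into the extract. With a shift, the spike merges with the early peak, and you can quantify against the coeluting label. With complete conversion, it appears at the usual time.

For now, enter "not reported, identity unresolved" for 6'-OH-BDE 100 in those four slices. List the early peak separately as "unidentified, tentatively OH-pentaBDE", with its retention offset. If you need a number, give a semiquantitative estimate in 6'-OH-BDE 100 equivalents and keep it out of confirmed totals. If the label confirms conversion, replace both entries with "6'-OH-BDE 100, parent plus product", give the recoveries, and flag that detection rests mainly on the product.

Report the target as below your detection or quantification limit only after checking both positions and finding acceptable summed label recovery, including in the deeper slices. If you didn't add the matching label, spike deep sediment before and after extraction to test for conversion. If it converts, re-extract reserve sediment with the label, or if none remains, use "not quantifiable, transformed during preparation".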